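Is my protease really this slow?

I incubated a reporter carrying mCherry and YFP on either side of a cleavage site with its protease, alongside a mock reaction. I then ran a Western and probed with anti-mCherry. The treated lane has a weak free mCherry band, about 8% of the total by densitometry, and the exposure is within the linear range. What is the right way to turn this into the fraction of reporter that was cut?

Your only measure of product is free mCherry on an anti-mCherry blot. That fragment can give far less signal per molecule than the intact fusion, so an apparent 8% is compatible with roughly half the reporter being cut. Linear exposure does not rule this out.

Probe the same samples with anti-GFP to see the YFP side, and compute product/(product + uncleaved) for each antibody. A mismatch exposes bias, although similarly sized fragments could agree because both are lost. Also calculate 1 − U(treated)/U(mock) from equally loaded uncleaved bands, remembering that this is noisy at low cleavage and includes degradation.

Ideally, put equal amounts of fully cut and uncut reporter on the same membrane. Divide the former's product signal by the latter's precursor signal to get k, and correct your product signal P with f = P/(P + kU). Then confirm by FRET loss, scaled between those controls.

The effect has not been widely tested, so your own k may be near 1. Until you know, describe 8% as a signal share that may greatly understate cleavage.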